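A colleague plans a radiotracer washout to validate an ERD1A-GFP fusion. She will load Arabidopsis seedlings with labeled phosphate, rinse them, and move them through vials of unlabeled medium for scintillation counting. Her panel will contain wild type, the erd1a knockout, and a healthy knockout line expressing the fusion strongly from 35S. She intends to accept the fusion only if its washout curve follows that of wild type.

The counting procedure is reasonable, but this panel would make her reject a working fusion. With ERD1A transcript at 100 to 200 times normal, seedlings grow well and release two to three times as much phosphate as wild type. The knockout releases about twice as much. Because the extra phosphate really leaves the plant, a sensitive tracer assay will faithfully record it, and the line will look unrescued.

The essential change is to add knockout lines carrying the same fusion under the ERD1A promoter, which restores wild-type efflux. She should load and rinse all genotypes together, collect at matching times, and count the seedlings at the end. Dividing cumulative released counts by the sum of released and remaining counts gives the fraction lost, allowing for differences in loading.

If the effect of high expression interests her, it deserves its own experiment in a wild-type background, with an empty-vector control and a second solute such as nitrate. For validating the fusion, she should wait for the native-promoter lines and base her verdict on their curves.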